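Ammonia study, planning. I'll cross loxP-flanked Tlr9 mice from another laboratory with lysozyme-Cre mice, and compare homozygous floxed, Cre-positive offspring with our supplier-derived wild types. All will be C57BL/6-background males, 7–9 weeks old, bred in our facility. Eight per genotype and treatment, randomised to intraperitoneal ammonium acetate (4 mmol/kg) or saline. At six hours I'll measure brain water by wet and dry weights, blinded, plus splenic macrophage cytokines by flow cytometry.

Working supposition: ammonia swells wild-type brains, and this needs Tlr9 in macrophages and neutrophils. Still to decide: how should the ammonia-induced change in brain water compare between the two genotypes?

Wet and dry weights report total water fraction, whatever its cause. Swelling might add roughly one percentage point or less, so evaporation during dissection or altered hydration could compete with it. Prompt weighing and each genotype's saline group should handle handling losses and baseline differences, and this salt load is small relative to body osmoles.

If myeloid Tlr9 were irrelevant, both genotypes should swell similarly, unless the imported line were resistant for another reason. The loxP sites or residual donor background could in principle do that. However, loxP sites are placed to preserve expression, and both groups share a C57BL/6 background and your facility. Substrain differences could shift the response somewhat, but mimicking protection would require them to remove most of it, which is unlikely. Cre-negative floxed littermates would confirm this cheaply if your cross produces them.

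On your supposition, expect ammonia to raise brain water above saline values in wild types, with a much smaller or absent rise in the floxed, Cre-positive mice, probably alongside a blunted macrophage cytokine response. Some residual swelling would fit incomplete deletion. Test the genotype-by-treatment interaction, and read a reduced response as support for a requirement in lysozyme-expressing cells, without distinguishing macrophages from neutrophils.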